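How can a strong effect produce a feeble number? Ask someone to practise a sequence of button presses, then switch the sequence. They slow down, but within a few repetitions they're already adjusting. Score the entire block, and you probably underestimate how badly they were thrown at first.

Or take a cell from a blood vessel wall. A regulator called DLC1 can stop the signalling protein Rho from switching on along the cell's underside. Grind up the cell, and active Rho from other regions makes DLC1 look useless. One measurement pools over time and the other over space, and both mix the interesting part with much else.

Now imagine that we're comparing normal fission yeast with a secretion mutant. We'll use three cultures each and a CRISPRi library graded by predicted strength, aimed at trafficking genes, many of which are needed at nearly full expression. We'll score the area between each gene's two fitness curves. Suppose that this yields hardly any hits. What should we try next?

Well, what are we pooling over? Guide strength. If a gene is needed at nearly full expression, a moderate guide already sinks both strains, and a stronger one can't separate them either. The weakest guides are our first few button presses, our underside of the cell. The mutant might be much worse off there, and the long stretch of agreement would still give us almost no area. Bacterial screens do lose genes this way. For our yeast, we need to check.

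So reopen the data before growing anything. Refit the curves, letting them start below zero, and subtract normal from mutant fitness at zero predicted strength. If no guides lie near zero, use the weakest strength covered in both strains. If our suspicion is right, several weak guides should agree on a gap. Put 95% intervals on both scores, and report every gene that either one detects.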